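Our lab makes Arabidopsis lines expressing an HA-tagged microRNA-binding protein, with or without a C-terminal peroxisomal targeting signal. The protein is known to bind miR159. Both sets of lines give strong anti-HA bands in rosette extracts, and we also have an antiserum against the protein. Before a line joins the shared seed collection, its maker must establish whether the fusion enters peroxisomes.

1. Purify peroxisomes from targeted and untargeted lines in parallel, using about 20 grams of fresh, never frozen, leaves each. Recover RNA and protein so that both readouts describe the same preparation.
2. Blot separately for hydroxypyruvate reductase and the fusion. Load more peroxisomal protein for the fusion, choose the amount with a loading series, and report both loads. An HA fusion can be abundant in total extract yet barely visible in peroxisomes, even with the antiserum, because its level depends on survival and retention as well as import.
3. Let miR159 decide. Across biological replicates, it should appear in peroxisomes only when the targeting signal is present.
4. Confirm miR159 in both total extracts and comparable marker recovery, since missing RNA or lost organelles could mimic targeting dependence.
5. Keep lines that deliver miR159, however weak their protein band. If neither is detectable, record import as unproven and consider a buried C-terminus.

Evidence for this behavior is limited and its mechanism is unknown. Include an untagged targeted line to check your own protein.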